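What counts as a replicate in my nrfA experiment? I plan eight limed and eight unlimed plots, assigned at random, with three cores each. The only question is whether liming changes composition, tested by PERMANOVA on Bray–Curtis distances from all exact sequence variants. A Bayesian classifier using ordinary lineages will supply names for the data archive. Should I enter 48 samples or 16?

Best answer: You have organism labels on a gene whose tree disagrees with them. That pairing probably splits classifier votes, and it can leave many nrfA sequences named only as Bacteria. Analyses that group reads by name then lose distinctions, which is the reason for clade prefixes.

Your names may well be poor, but they never enter this calculation. Each variant keeps its own column, so changing every label would leave every distance the same. Nor is there a greedy clustering step to merge variants.

Go ahead with the classifier as planned. Pool the three cores within each plot, standardise the depth, and enter 16 samples, because plots are what you randomised.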